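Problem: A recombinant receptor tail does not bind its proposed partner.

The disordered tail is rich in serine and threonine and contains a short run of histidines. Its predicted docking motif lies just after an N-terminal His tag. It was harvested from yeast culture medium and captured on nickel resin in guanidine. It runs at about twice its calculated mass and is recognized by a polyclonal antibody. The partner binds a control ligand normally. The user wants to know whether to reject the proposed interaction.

Establish by Edman sequencing whether the docking motif is in the purified material. Read every major band, including the slowest, and allow for overlapping starts. A start downstream of the motif means that species cannot test the interaction.

Slow migration is poor reassurance, because O-mannosylation can outweigh a large proteolytic loss. Nickel capture is also insufficient, since fragments lacking the tag can copurify in guanidine. Native histidines are probably responsible, but the evidence is limited, and mutating them would be the test.

Complete the diagnosis as follows.

1. Estimate the largest possible polypeptide mass as 110 Da times the number of residues from the measured start to the construct's end.

2. Annotate the sequence with exposed lysines and arginines, probable glycosylation regions and histidine clusters. Look for a yapsin cut that would separate the tag and motif from the latter two.

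3. Blot for tag and target separately, preferably with versions tagged at each end. Detection of only the C-terminal tag suggests a missing N terminus. Examine stained gels too, since small fragments may blot poorly.

4. Verify identity by peptide mass spectrometry, searching with nonspecific cleavage. Undetected peptides may simply be long or glycosylated, and leader peptides may represent a minor species.

5. Look for periodic acid–Schiff staining and a downshift with broad-specificity α-mannosidase, running the enzyme alone as a control. These support O-mannosylation if N-glycosylation sites are absent. PNGase F will not remove O-glycans. Partial digestion and contaminating proteases make the shifted band unreliable for sizing.

6. Add protease inhibitors to a fresh purification. The same pattern suggests that cutting happened earlier. Sequence any product from a protease knockout, because a nearby cut can look identical.

Accept an assignment only when it explains the starts, both blots, resin binding and small fragments. Record the present sample as possibly truncated, and repeat the binding assay with material confirmed at both ends before rejecting the interaction.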